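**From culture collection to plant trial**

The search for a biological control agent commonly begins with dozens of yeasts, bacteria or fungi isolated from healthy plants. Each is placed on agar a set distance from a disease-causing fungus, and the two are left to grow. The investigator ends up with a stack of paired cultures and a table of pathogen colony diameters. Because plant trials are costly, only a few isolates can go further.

The customary approach is to advance the isolates that leave the smallest pathogen colonies, but this confuses holding a fungus back with killing it. A severely stunted colony can be entirely viable, whereas another may spread almost normally and then be lysed. Selecting on size can therefore discard most of the lethal antagonists. Survival needs its own measurement.

Begin by pairing each candidate with two or more pathogen strains, on at least three plates apiece. An isolate that kills one strain may scarcely harm the next. Grow the pathogen alone and beside a non-antagonistic isolate, since even an inactive neighbor may take a fifth or so off the diameter. For filamentous candidates, also pair the pathogen with itself, which can nearly halve it. These sizes vary with organism and medium, so rely on your own controls.

Before the controls reach the edge, calculate inhibition as 100 × (C − T)/C, where C is the diameter alone and T the diameter in coculture. Watch for fading mycelium, a hint of lysis that may take a week or two to show.

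Next comes the decisive step. Move an equal-sized plug of pathogen from every plate to fresh medium, including the controls and the unimpressive pairings. Cut from a consistent position, away from the antagonist. When control plugs have grown well, which takes about two weeks for slow species, calculate vitality as 100 × treated regrowth/control regrowth, not counting the plug. Zero suggests killing, and a value near 100 shows that any suppression was temporary. Confirm that replicates agree, and flag plugs from which the antagonist grows, since it may still be restraining a living pathogen.

Set out both measures for each strain. Prefer candidates that prevent or greatly reduce regrowth of at least one strain while inhibiting the others beyond the inactive neighbor. Complete the list with other killers and the best reversible inhibitors. There is no validated weighting, and if all plugs recover normally, rank on inhibition across strains.

Finally, check identity and safety, because some powerful killers are themselves plant pathogens. Killing has not been shown to give better protection, so test both types on plants, ideally against a natural, mixed pathogen population. Agar tests cannot reveal isolates that induce host resistance.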